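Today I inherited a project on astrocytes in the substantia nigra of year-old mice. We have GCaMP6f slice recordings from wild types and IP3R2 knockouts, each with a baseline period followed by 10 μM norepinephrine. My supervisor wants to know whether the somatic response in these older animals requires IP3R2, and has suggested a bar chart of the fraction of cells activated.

I will inspect the wild types first, since labs report conflicting responses in the neighboring VTA. Without a clear control response, I cannot interpret the knockouts. In young adult VTA, most knockout somata can still produce a prolonged rise around a third as high as normal oscillations, so those bars could look deceptively similar. That finding is tentative, and I must check whether it applies to this age and region. I will calculate (F − F0)/F0 from the pre-drug period, then compare maxima, areas and waveforms over the minute following onset.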